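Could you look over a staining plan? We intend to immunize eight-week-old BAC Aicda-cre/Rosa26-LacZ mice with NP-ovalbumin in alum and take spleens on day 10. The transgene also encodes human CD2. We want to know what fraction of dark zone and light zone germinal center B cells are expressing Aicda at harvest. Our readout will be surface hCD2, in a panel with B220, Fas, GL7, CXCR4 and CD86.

Your readout suits your question.

These mice do cause trouble when the permanent LacZ label is taken as proof of memory. In young, unimmunized animals, it marks splenic transitional T2 cells at roughly the same frequency as mature B cells. Labs differ on this result, so check T2 labeling in your colony if you ever use LacZ to sort memory cells.

Here, however, you are scoring hCD2. It follows current Aicda promoter activity and keeps no lasting record, so a cell that recombined its reporter during development will not stain for that reason. The weak Aicda expression of immature B cells also falls below what hCD2 staining detects.

1. Gate live, single B220⁺ cells, followed by Fas⁺GL7⁺ germinal center cells.
2. Separate the CXCR4-high, CD86-low dark zone from the CXCR4-low, CD86-high light zone.
3. Set the hCD2 threshold on the same populations from an immunized, transgene-negative littermate.

Run the panel as it stands, and report the hCD2⁺ percentage in each zone for each mouse.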